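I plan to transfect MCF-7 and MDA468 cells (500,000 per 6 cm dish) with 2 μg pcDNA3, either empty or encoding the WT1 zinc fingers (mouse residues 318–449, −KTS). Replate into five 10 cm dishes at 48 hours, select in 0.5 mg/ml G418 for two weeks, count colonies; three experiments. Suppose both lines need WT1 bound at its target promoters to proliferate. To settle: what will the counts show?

If these counts misled me while the empty-vector plates looked healthy, where would I look? Those plates test transfection and selection, but not whether the fragment is made and competes. An internal fragment needs its own Kozak sequence and start codon, so I'd confirm those and blot at 48 hours with a C-terminal WT1 antibody. Otherwise, failure seems unlikely. Residues 318–449 contain all four fingers and nuclear targeting information, are nearly identical to the human sequence, and are in the strongly DNA-binding −KTS form. Driven by CMV, they should displace endogenous WT1 without supplying its regulatory domains.

Could selection hide the effect? Neomycin resistance has its own promoter, so clones that disrupt or silence the insert will survive. That should leave some colonies, but erasing the difference would require nearly every integrant to escape.

The fingers can also occupy EGR1-type sites, which limits any claim of WT1 specificity but would hardly restore growth.

Given the supposed dependence, I expect clearly fewer colonies with the zinc fingers than with empty vector in both lines, with survivors enriched for low or absent expression. I'd total the five dishes per transfection and report each line as a percentage of its own control.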